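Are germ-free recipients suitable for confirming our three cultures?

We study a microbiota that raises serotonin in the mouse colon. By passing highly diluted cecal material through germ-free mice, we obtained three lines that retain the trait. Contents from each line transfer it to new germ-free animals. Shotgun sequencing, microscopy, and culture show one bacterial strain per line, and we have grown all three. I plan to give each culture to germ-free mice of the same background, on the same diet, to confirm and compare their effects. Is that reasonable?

Each of your donor lines carries just one strain and still shows the trait. That makes germ-free mice the right recipients, because a pure culture will recreate the community in which the effect already occurs.

Trouble arises when the donor has a complex microbiota. Whole contents then bring along partners that a lone isolate may need, and both germ-free and other-vendor mice can lack them. In that setting, you would abolish the trait in affected-colony mice with an antibiotic and add isolates back, using untreated and antibiotic-only mice from that colony as controls. Your lines have no partners to preserve, so antibiotic treatment would gain you nothing.

Go ahead as follows.

1. Check that each culture is pure and matches the strain in its donor line. Work from low-passage stocks.

2. Assign germ-free mice, balanced for age and sex, to each isolate or to sterile saline. Include whole contents from the corresponding donor lines as positive controls. Use several cages per treatment, choosing numbers from the variation in your earlier transfers.

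3. Gavage on a common schedule and plate each inoculum to record the viable dose. Keep treatments in separate isolators or sealed cages.

4. Verify colonization and purity in feces, and confirm that saline controls remain germ-free.

5. Measure serotonin in the same colonic segment and at the same interval as before, with sample identities hidden from the analyst.

6. Estimate each effect as the isolate mean minus the saline mean. Report confidence intervals that account for shared cages, and compare the isolates with one another and with their positive controls.

An increase in cleanly colonized mice confirms that the strain is sufficient under these conditions. If a culture fails while its donor contents work, check viability, engraftment, and changes acquired during culture first.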